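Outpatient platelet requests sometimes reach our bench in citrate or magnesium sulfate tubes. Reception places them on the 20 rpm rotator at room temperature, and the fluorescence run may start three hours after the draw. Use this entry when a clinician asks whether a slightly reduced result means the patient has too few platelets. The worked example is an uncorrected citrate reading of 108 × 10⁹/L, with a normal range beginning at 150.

1. Confirm the anticoagulant, waiting time, agitation and counting mode. Agitation is easily overlooked, yet even gentle turning forms clumps that fluorescence cannot resolve.
2. Multiply uncorrected citrate results by 1.1 to account for the liquid anticoagulant. The example becomes 119.
3. Divide by the fraction expected to remain. After three hours of rotation, use 0.70 for citrate, since it loses about 30%, twice its loss at rest. The familiar 10–20% is too little. The example gives about 170 and is probably normal.
4. For magnesium sulfate, allow about a third after the same rotation and almost nothing after upright storage. EDTA needs no adjustment because it remains nearly steady.
5. Issue the measured count, label the estimate approximate, and request a fresh sample for prompt analysis, because patients vary widely.
6. Recollect in EDTA unless it causes clumping in that patient. Otherwise, count citrate immediately or stand magnesium sulfate upright, inverting only at collection and before analysis.
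7. Compare rotated and resting pairs against their baseline counts locally, because these allowances may not transfer between analyzers or mixers.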